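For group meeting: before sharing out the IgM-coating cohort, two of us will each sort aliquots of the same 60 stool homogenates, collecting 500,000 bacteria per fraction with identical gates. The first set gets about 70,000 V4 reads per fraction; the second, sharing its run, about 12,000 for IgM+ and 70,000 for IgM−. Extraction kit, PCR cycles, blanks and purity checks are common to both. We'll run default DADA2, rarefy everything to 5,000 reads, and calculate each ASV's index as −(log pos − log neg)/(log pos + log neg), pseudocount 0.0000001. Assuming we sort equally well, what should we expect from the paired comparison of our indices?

We are starting from the same homogenates, so any systematic difference has to enter afterwards. Coating could change if one person's aliquots sat for hours longer, but nothing in the plan implies that. Sampling at the sorter should matter little, since a taxon at one in 5,000 still contributes about a hundred cells. Reagent contamination can matter at this biomass, but we share the kit, cycle number and cell input, so it has no obvious reason to favour either of us.

That leaves depth, which rarefaction appears to fix until we follow the order of operations. Default DADA2 infers variants separately in each sample and does not call singletons, and rare variants close to an abundant neighbour need more support still. An ASV at one in 10,000 averages seven reads in a library of 70,000, but only about one in 12,000. It will usually survive denoising in the first and often disappear in the second. Drawing 5,000 reads afterwards can retain it from the deep library but cannot restore it to the shallow one. Our second set therefore acquires extra zeros specifically in IgM+.

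Would those zeros move the index much? Using relative abundances, an ASV with one rarefied read in each fraction scores zero. If its positive read is lost, the pseudocount puts that base-ten logarithm at −7, against −3.7 for the negative fraction, and the index becomes about −0.31. That looks like substantial exclusion from the coated population. Rarefaction creates zeros in both directions for both of us, but these additional losses all push one way.

We should expect good agreement for abundant ASVs and systematically lower indices for rare ones in the second set, even with equally good sorting. We can be fairly confident of the direction, though the size depends on how many ASVs lie near the detection limit. Before blaming anyone's technique, we should subsample the raw reads to a common depth and rerun DADA2.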